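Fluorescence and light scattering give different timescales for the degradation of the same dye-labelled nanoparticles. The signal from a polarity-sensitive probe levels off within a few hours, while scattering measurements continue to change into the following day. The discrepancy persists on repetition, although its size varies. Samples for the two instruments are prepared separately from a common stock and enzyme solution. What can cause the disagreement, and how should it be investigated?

Most likely, the two methods follow different stages of degradation. The probe can level off once water reaches it or the enzyme clips it off, while particles keep eroding and scattering for much longer. The varying gap suggests that preparation also contributes.

Run one digest and read it on both instruments, using the same cuvette if possible, alongside an enzyme-free control.

- If the gap persists, spin-filter a sample at the fluorescence plateau, checking that free dye passes the membrane. Dye in the filtrate indicates release, while retained dye suggests hydrated particles or binding to enzyme.
- If the gap shrinks, the separate samples were reacting at different rates. Match temperature, stirring, enzyme age and both concentrations.
- If size or count rate rises late, suspect aggregation, since a few clumps can dominate scattering. Try a lower particle concentration and check an enzyme-only blank.

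Record the attenuation-corrected count rate as well as diameter, because particles can lose mass without shrinking. Also compare the plateau spectrum with that of a complete digest. A match while particles remain means the probe can't mark completion. Keep reading overnight, as the plateau may be a broad peak. In pyrene end-labelled poly(ester amide) particles, for example, III/I can rise, peak while particles remain, then partly fall back. If yours does this, use time to the peak to compare rates.

If doubt remains, stop aliquots at about 0, 2, 6 and 24 hours and measure molar mass by SEC or soluble products by HPLC. Should both timescales hold, report them as separate processes.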